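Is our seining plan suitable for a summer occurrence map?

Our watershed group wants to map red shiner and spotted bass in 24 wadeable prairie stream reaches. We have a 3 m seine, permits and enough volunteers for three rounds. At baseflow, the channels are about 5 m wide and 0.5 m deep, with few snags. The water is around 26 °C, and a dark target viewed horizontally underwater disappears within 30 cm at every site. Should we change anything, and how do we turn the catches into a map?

A hasty map would mark every reach with an empty net as unoccupied, although a seine can miss fish that are there. Your repeat rounds let you account for that, and your choice of gear is sound.

The choice would be doubtful if you could see about a meter or more underwater. In those conditions, snorkelers often detect open-water minnows and bass two to three times as often as a small seine does. Mild haze does not reverse that, because it hurts netting too. However, your target vanishes within 30 cm. Fish would be out of sight before a snorkeler could name them, so go ahead and seine.

1. Mark out 100 to 200 m at each site, and use the same boundaries every round.

2. Haul through all the wadeable habitat with consistent effort, keeping the lead line on the bed. Identify the catch and record each species as detected or not detected for that visit.

3. Complete all three rounds within the summer baseflow season. Measure clarity, depth, velocity and temperature each time, since murkier or faster water can reduce detection.

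4. Fit an occupancy model, letting the logit of per-visit detection p depend on species, clarity, depth, depth squared, velocity and temperature. With only one gear, you need no method term. You may have to simplify the model if detections are sparse.

5. Work out (1 − p)^k, the probability of missing an occupied reach on k independent visits. For example, three rounds would miss 12.5% at p = 0.5, but about 51% at p = 0.2.

6. Look at the uncertainty intervals for each species. If one is still easily missed, add rounds or another capture method.

On the finished map, show catches as confirmed occurrences, and give the other reaches their estimated probability of being occupied.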